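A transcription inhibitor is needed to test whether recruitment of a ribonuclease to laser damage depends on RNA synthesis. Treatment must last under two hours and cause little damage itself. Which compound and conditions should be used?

I'd use DRB at 100 µM for one hour before irradiation. It inhibits CDK9 and hence productive polymerase II elongation, does not intercalate, causes little damage over that period and washes out quickly.

1. Dilute a 100 mM DMSO stock into warm medium, with 0.1% DMSO as the control.
2. Keep the drug present during irradiation and recovery, including in the imaging medium, and finish within about 30 minutes.
3. Confirm inhibition in a parallel dish with 1 mM EU for the last 20 to 30 minutes. Nucleoplasmic labelling should fall sharply while nucleolar labelling largely persists.
4. Check γH2AX in unirradiated cells and confirm that stripes are comparable between treatments.
5. Include a 30 to 60 minute washout to see whether recruitment returns.

Confirm the result with 1 µM triptolide for one hour, which blocks initiation. This matters especially if DRB does nothing, since DRB still permits short transcripts. Triptolide is irreversible and also inhibits nucleotide excision repair, which can complicate UV experiments. With either drug, polymerases already within long genes keep running for a while.

If the ribonuclease is nucleolar, add a dish with 50 ng/mL (40 nM) actinomycin D for one hour to test polymerase I. This can also make stripes clearer by releasing proteins such as EXOSC10 into the nucleoplasm. If yours moves, include that dose in both the DMSO control and the inhibitor dishes so that stripes are equally detectable. Avoid microgram doses, which intercalate heavily and induce damage signalling, and α-amanitin, which enters cells too slowly for your window.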